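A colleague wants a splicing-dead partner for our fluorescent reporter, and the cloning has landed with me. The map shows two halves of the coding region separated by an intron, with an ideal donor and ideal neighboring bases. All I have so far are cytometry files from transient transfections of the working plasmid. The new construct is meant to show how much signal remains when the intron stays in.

How much do I have to break? Swapping one "invariant" base sounds sufficient, yet in this context I should expect a sizeable share of cells to stay lit. The surrounding matches likely still recruit U1, and each cell has many templates to work from. I could then mistake real splicing for background. A second lesion is needed, either in the other donor base or in a flank. I will replace both opening bases of the intron and, as introns may differ, check that marker-positive cells are as dark as those given marker alone.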